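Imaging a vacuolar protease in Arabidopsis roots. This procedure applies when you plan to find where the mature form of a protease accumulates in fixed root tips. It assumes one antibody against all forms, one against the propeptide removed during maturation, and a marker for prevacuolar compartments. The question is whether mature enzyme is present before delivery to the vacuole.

The usual approach calls a spot mature when only the all-forms antibody stains it, but that treats failure to detect a segment as proof of its removal. With two rabbit antisera against the phosphatase TRAP, human MDA-MB-231 cells show such spots without any cleaved protein detectable by blot. The effect hasn't been established for plant proteases, so start with this check.

1. Find comparable cells with precursor but no detectable mature enzyme on a reducing blot. Blot inhibitor-treated roots too before trusting them, because cleaved protein may persist.
2. Stain control and experimental material together with each antibody and image at matched settings. This shows whether the antibodies disagree without detectable maturation.
3. Measure each stain's three-dimensional Pearson correlation with the compartment marker, so that the comparison goes beyond visual impression.
4. Assign mature enzyme provisionally if the control gives ample signal and disagreement appears only with cleavage. A faint control could conceal it.
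5. In every other case, including having no control, report the spots as positive with the all-forms antibody and omit the processing state.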